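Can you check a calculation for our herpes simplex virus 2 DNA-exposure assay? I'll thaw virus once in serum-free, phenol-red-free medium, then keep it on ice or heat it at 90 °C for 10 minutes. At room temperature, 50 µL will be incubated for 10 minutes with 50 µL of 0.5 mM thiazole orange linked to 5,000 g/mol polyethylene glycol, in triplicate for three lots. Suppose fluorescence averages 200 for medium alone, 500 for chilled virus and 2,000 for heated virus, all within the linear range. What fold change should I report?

Let's start with what each reading contains. Taking medium alone to mean medium with the same dye addition, the 200 represents free dye, medium and plate background. That contribution is also in both virus readings, so we subtract it from each. Chilled virus gives 300 and heated virus gives 1,800. Both undergo the same twofold dilution, which cancels in the ratio.

We should ask whether heating could create signal without exposing DNA. Denatured protein can bind dye or scatter light, but the medium is serum-free, so the main source of such protein is absent. Explaining the increase would take 1,500 units, more than seven times the entire blank, which is unlikely. Reading at room temperature also removes the direct effect of temperature on fluorescence, provided both samples have equilibrated.

Could 90 °C melt the DNA and weaken the signal? This genome is about 70% GC, and medium contains roughly physiological salt, so we expect it to stay largely double-stranded. Any melting would tend to make us understate exposure.

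Then we have the 300 units in the chilled sample, which may come from free DNA or particles damaged during thawing. That is a legitimate part of the baseline, since both arms share the same thaw. It does mean our ratio describes accessible DNA signal relative to that stock, and cannot give the percentage of virions opened.

So we calculate (2,000 − 200)/(500 − 200) = 6, and report a sixfold increase in background-corrected fluorescence for heated over chilled virus, consistent with greater DNA exposure. The raw ratio of four understates the change because it retains the blank. For the final figure, we calculate the corrected ratio for each lot and give the mean and spread across the three.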